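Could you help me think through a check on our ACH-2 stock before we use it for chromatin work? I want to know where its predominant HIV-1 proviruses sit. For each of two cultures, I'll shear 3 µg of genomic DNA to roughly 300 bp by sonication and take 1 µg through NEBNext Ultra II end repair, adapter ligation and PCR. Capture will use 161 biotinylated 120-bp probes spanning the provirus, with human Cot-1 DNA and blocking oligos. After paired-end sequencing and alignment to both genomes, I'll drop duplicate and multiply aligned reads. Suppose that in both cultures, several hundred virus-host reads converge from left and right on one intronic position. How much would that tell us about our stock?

I'll start with what each step could do to a junction molecule. Ligase can join unrelated viral and human fragments as well as attach adapters, and capture would enrich those chimeras. However, dA-tailing and excess adapter suppress this, and sonication scatters the ends across the genome. To mislead me, hundreds of independent accidents would have to meet one human position from both sides, at the LTR termini, in two libraries. That is implausible. PCR could multiply one accident, but its copies would share shear ends and be removed as duplicates.

Next I wonder what gets lost. Cot-1 and the blockers mainly reduce unwanted capture, but discarding multiple alignments could hide proviruses in human repeats. It could also remove genuine junctions because the two LTRs match, so I'd require uniqueness only on the human side. These losses could conceal another site, but couldn't create this one.

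I would therefore read the result as a genuine, clonally expanded integration and, if no other cluster rivals it, the predominant mappable provirus in your stock. I'd expect varied shear ends and a five-base target-site duplication. A position within NT5C3A on chromosome 7 would match the known ACH-2 site and support the stock's identity. Scattered minor sites would be unsurprising, since ACH-2 undergoes some reinfection. The reads don't establish that the provirus is intact or present in every cell, but they give you a sound locus for chromatin work. Assays spanning its junctions will distinguish it from minor copies.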